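When you test proofreading by leaving one dNTP out of a primer extension, you might expect wild-type polymerase to stall at any template base lacking its partner, while exonuclease-dead enzyme reads through much more. With human Pol ε, template C breaks that expectation. With dGTP omitted and the other dNTPs at 200 µM each, wild-type enzyme reads through a single C much more than it reads through A, G or T in equivalent assays. Its bypass is similar to that of exonuclease-dead enzyme, although a measurable difference can remain.

This holds for purified four-subunit human Pol ε in TCG, ACT and ACG contexts. Whether it extends to yeast Pol ε, Pol δ or the catalytic fragment alone isn't established. Results differ between labs, so check it in your own system.

Wild-type enzyme mainly inserts A opposite the C, though the evidence for this is anecdotal. One guess at the cause of the high bypass is that Pol ε makes this mismatch readily and proofreads it poorly.

To reveal proofreading, use a template with a single A, G or T in the region to be copied, and omit its partner dNTP. Here the usual expectation holds: at 200 µM dNTPs, exonuclease-dead enzyme bypasses more than wild-type.

Keep each remaining dNTP at 200 µM, even though this is less like a normal cell. At physiological concentrations, roughly 5–35 µM, the two enzymes show no detectable difference on any of the four bases.

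Start with primer-template in large excess over enzyme, to limit rebinding of stalled products. Calculate bypass as full-length product divided by the sum of full-length and stalled products, sampling at 1, 2, 3 and 4 minutes. If plenty of primer remains unextended and the bypass fraction stays flat as product accumulates, that fits little rebinding. If the fraction climbs, try less enzyme.

Before comparing variants, match your wild-type and exonuclease-dead enzymes for polymerase activity with all four dNTPs present. Then run both on your own single-C and single-A templates, omitting dGTP and dTTP respectively and keeping the rest at 200 µM. If neither template clearly separates the enzymes, test the wild-type exonuclease activity and your reagent purity. If both do, C is usable in your system. If only A does, avoid C and use A.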